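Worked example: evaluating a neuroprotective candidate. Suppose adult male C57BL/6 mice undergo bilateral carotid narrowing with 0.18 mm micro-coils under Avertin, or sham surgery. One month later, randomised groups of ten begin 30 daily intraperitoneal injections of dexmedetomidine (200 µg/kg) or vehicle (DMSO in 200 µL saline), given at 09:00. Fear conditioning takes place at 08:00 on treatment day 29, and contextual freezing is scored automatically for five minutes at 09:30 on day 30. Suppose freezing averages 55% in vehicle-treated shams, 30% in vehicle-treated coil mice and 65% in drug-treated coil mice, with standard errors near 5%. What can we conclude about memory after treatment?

I'll line up the clock times first. The injections are at 09:00, so the test at 09:30 on day 30 falls thirty minutes after the last dose. Dexmedetomidine is an α2-adrenergic sedative, and tens of micrograms per kilogram already reduce movement in mice. At 200 µg/kg, I expect marked sedation and some hypothermia at that point. Automated scoring detects an absence of movement, so it will count a sedated mouse as freezing.

Could that be large enough? To go from 30% to 65%, the mice need only lie still for half the time they would otherwise spend moving. This dose could easily do that. A month of treatment may bring some tolerance, but I can't assume it abolishes the effect of so large a dose. The treated mice also score above the shams, which fits sedation, although a ten-point gap with these standard errors is too uncertain to lean on.

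I also notice that the day 29 injection comes an hour after conditioning, during consolidation. Suppressing noradrenaline then could weaken the memory, so the schedule may disturb what is stored as well as how it is measured. That seems the smaller problem, and it wouldn't explain increased freezing.

I can reasonably read the vehicle groups, 55% against 30%, as a contextual memory deficit after carotid narrowing. I can't conclude that treatment restored memory, because the 65% most likely reflects acute sedation in large part, and any real protection is hidden beneath it. I would repeat the experiment with both conditioning and testing after several drug-free days, include drug-treated shams, and measure immobility before the shock and in a different context. Unshocked mice given the same dosing course and scored thirty minutes after injection would show directly how much apparent freezing the drug produces.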